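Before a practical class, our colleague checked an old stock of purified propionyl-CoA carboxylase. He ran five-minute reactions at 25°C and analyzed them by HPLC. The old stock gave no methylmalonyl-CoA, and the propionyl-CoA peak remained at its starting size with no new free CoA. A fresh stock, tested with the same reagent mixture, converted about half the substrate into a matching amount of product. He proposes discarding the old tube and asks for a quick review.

His reading is sound. A missing thioester peak deserves suspicion when the product could have formed and then been hydrolyzed, as can happen in crude extracts at high temperature. Under those conditions substrate is consumed, CoA is released, and the evidence of carboxylation ends up in free methylmalonate, which a UV trace does not show.

In his reaction, the propionyl-CoA was all still there. Making product and then destroying it would have used up substrate and left free CoA behind, and neither occurred. He was also working with purified protein at room temperature, where rapid loss is much less likely. Searching for the free acid by mass spectrometry would add nothing to this decision.

The fresh enzyme supplies the usual positive control. It shows that the ATP, magnesium and bicarbonate were adequate, and that the product survives his workup and is detected on his column.

He should record the old stock as having no detectable activity under these conditions and discard it. For the class, he can dilute the fresh stock until product formation is linear over five minutes and keep the existing HPLC procedure.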